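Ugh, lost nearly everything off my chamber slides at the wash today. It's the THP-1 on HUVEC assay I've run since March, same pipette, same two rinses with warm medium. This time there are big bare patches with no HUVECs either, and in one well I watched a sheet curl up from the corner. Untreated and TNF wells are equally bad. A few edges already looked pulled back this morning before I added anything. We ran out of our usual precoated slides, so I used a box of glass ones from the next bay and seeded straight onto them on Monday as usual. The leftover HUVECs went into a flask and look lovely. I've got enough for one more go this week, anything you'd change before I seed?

Yes, coat the slides. The borrowed ones were most likely bare glass, which HUVECs grip poorly. Edges retracting before the assay, a peeling sheet and a happy flask all point to the surface.

1. Get your usual precoated slides if you can. Otherwise, cover the glass with fibronectin at 10 to 20 µg/mL in PBS for an hour at 37°C, remove it and seed straight away. Collagen I at about 50 µg/mL, rinsed well, also works. Plain gelatin is less dependable on glass.
2. Seed from the healthy flask at your usual density and use them as soon as they're confluent, since overgrown sheets peel more readily.
3. Include a spare well and give it your two rinses before starting TNF. If it holds and the edges are flat, carry on with your normal wash, pipetting down the wall.
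4. If cells allow, seed a few coated wells of a tissue culture plastic plate as insurance. You can run the assay there and image on an inverted microscope. If you have no suitable coating for the glass, I'd put the whole run on plastic.

Don't use today's counts, even from the surviving patches, because THP-1 cells will have left with the lifting endothelium.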